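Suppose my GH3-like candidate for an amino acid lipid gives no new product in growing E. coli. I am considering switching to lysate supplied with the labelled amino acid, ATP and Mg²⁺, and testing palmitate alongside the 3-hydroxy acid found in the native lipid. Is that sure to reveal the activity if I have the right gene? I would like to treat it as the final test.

No, but it is the right next experiment. Without it you risk discarding a working gene. OlsH, which acylates ornithine, is plainly active in such lysates even though living E. coli can show nothing, an observation that is only lightly documented. Its hydroxy-acid signal is also far below its palmitate signal, so testing only the native chain is another way to miss activity.

Your homologue could want a different fatty acid or amino acid, or might not be expressed in soluble form. Supplementing the lysate as planned would fix neither problem.

Run each acid separately, dispersed with Triton X-100, against both expression and empty-vector extracts. Use 35 µM labelled amino acid, 4 mM ATP and 2 mM MgCl₂ for 30 minutes at 30 °C, followed by Bligh–Dyer extraction and thin-layer chromatography.

If a candidate-specific spot appears, verify it by LC-MS of pooled unlabelled reactions and carry on with the better acid. If both lanes are empty, hold on to the gene until you have examined solubility, tried further substrates and shown that a known active enzyme works in your hands.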